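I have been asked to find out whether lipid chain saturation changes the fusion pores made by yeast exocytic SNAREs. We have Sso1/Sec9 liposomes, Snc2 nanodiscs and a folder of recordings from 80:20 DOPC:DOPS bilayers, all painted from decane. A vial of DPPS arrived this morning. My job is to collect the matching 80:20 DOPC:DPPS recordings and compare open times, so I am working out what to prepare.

I must deliver the lipids from water and add decane last. DPPS dissolves poorly in decane, so painting could give failed membranes or ones short of the very lipid I am testing. I cannot rely on warming or chloroform premixing to fix that.

I will suspend 18.9 mg DOPC and 4.5 mg DPPS in 1 mL water, mix 5 µL with 1 µL of t-SNARE liposomes, and dry the drop over the aperture under vacuum for 60 minutes, cup horizontal. After mounting, I will fill the cup with 25 mM HEPES, 10 mM KCl, pH 7.4, and press its top to clear the plug. The cis side gets 25 mM HEPES, 100 mM KCl. Then I will reseal with a brush dipped in plain decane, exchange the cis buffer, and check capacitance and baseline before adding nanodiscs.

The DOPS recordings need repeating this way, or preparation will be confounded with saturation. That also tests whether yeast SNAREs survive drying. A seal will not prove DPPS is present, so I want a functional check too: calcium should stabilize neuronal SNARE pores containing synaptotagmin-1 in DOPS but not DPPS.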